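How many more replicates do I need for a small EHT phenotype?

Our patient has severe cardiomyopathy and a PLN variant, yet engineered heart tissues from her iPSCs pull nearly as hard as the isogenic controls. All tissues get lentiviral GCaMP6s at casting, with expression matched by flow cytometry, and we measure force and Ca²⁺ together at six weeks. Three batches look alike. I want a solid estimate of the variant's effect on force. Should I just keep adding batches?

Add tissues without GCaMP before you add more of the same. The sensor binds Ca²⁺ for all six weeks, which may protect cells with faulty Ca²⁺ handling while costing healthy cells a little force. Your flow data establish equal exposure, but the genotypes can respond in opposite directions. A large deficit can then look small in every batch.

From now on, divide each differentiation of both lines three ways: no virus, empty vector and GCaMP6s, with equal doses in the viral groups. Start with eight tissues per group and keep age, pacing and bath Ca²⁺ constant. Work out R, the mutant-to-control ratio of mean force, for each condition. The estimate you want is 1 − R with no virus.

The empty vector tells you whether transduction matters. R(sensor) / R(empty vector) tells you whether the sensor does, with values above one pointing to masking. Get its confidence interval from the genotype-by-vector term in a batch-adjusted model of log force.

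Evidence for this rescue is narrow, and your variant and sensor may behave differently. Drop the extra groups once that interval excludes meaningful distortion.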